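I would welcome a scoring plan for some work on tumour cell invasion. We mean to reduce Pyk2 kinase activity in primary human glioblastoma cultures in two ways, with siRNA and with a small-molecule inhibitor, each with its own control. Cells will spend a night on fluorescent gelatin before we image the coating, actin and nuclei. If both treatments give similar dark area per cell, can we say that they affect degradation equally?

The siRNA arm catches my eye, because Pyk2 knockdown makes cells of some primary human glioblastoma lines drag and tear their gelatin. Torn patches register as digestion, so equal scores could conceal unequal proteolysis. It remains open whether inhibitors cause the same damage, so examine that arm just as closely.

Start with unprocessed gelatin and actin images from all four groups. Look for crisp holes beside bright bundles of coating. If there are no tears or folds, threshold normally. If a coverslip without cells is also torn, recoat.

For damage confined to cultures, have a blinded colleague outline tears and folds in a few fields per group. Calculate dark area per nucleus with and without those regions and their nuclei, at one cutoff. Note torn area and the proportion of cells lost, as these could be the most affected ones.

If the conclusion holds both ways, keep the standard score and mention the damage. Otherwise, present both and rerun with the metalloprotease blocker GM6001. Provided it stops control digestion, exclude persisting gaps as mechanical. Leave any arm that stays ambiguous out of your degradation claims.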